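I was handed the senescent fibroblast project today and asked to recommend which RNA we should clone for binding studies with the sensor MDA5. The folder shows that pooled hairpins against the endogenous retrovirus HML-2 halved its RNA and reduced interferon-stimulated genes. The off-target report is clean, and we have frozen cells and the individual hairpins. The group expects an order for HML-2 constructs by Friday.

That order assumes HML-2 supplies the active RNA, and I don't know that yet. Lowering it could reduce interferon or NF-κB activity, turning down other retroviral families that supply most of the ligand. No sequence search would reveal this. The feedback is only a hypothesis, but I can measure whether other families fall.

I'll choose about five that are expressed in senescent fibroblasts, including some unrelated to the hairpins. After aligning and clustering their copies, I'll put primers in conserved stretches and check that they cannot amplify HML-2. Each hairpin gets tested alone, in growing and senescent cells, with no-reverse-transcriptase wells. The remaining fraction is 2^(−ΔΔCt), using reference genes and the non-targeting control. A family counts as spared only if its confidence interval rules out a meaningful decrease.

Any family that falls joins my candidate list. I'll then immunoprecipitate double-stranded RNA, quantify each candidate against input, and use strand-specific reverse transcription to see which strands are present. If the others hold steady, HML-2 remains the best candidate among those tested. The order should wait for these results.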